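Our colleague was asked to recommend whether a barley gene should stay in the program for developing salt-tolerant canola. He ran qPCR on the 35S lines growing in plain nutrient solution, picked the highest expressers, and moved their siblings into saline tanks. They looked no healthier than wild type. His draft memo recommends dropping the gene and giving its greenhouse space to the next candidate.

The recommendation is premature because nobody measured the transgene in the saline tanks. Salt can sharply reduce a 35S-driven transcript, leaving little to protect the plant. He should sample all lines and wild type in both solutions, with three independent pools each, at the assay's dose and stage. He should then subtract the mean Ct of salt-stable references from the transgene Ct and retest the lines scoring lowest in salt. If expression collapses across independent lines, the memo should say that the construct is suspect and the gene's value remains unresolved.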